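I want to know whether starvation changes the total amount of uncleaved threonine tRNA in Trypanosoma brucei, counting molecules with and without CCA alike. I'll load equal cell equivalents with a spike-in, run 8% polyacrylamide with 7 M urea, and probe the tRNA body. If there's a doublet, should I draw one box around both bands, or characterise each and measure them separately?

Close bands of a strongly folded RNA do invite mistakes, because shape may override a small difference in length. In your very system, the tailless form runs above the intact one despite being three nucleotides shorter, possibly for that reason. Anyone measuring the trimmed fraction needs to identify the bands by their 3′ ends.

But that error does harm only when the answer depends on which band gets which name. You are adding the two, and swapping their labels leaves the sum unchanged.

Use the single box. Make it tall enough to enclose both bands, keep it the same size in every lane, and leave out the half molecules much farther down. Subtract background, divide by the spike-in signal, and compare starved with fed.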